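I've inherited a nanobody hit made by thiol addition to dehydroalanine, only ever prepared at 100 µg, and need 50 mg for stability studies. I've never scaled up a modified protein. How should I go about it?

Scale in stages, repeating 100 µg, then making 5 mg, then running the rest as two or three batches. Budget on 30 to 50% recovery, so express about 150 to 200 mg of the cysteine precursor.

Plan on keeping the dehydroalanine route. Encoding the nearest natural residue or alkylating cysteine with a suitable halide is simpler, but gives only the L form. The original is probably a D/L mixture, and its gain might depend on the D form or a subtle loop change, so switch only if the simpler version matches its activity side by side.

1. Reproduce the inherited protocol, confirm mass and activity, and save some as a reference. Its conditions take priority over my starting values.

2. Free the engineered cysteine with 1 to 2 mM DTT for 30 minutes at room temperature, then desalt into phosphate at pH 8. Harsher reduction can expose the structural disulfide's cysteines to modification.

3. Scale by volume, keeping protein near 1 mg/mL and reagent concentrations unchanged. Typically, add 50 to 150 equivalents of 2,5-dibromohexanediamide with gentle mixing, keeping DMF below 5%. Allow 30 minutes at room temperature, then one to three hours in a 37 °C water bath. If conversion lags, go up to 500 equivalents and five hours.

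4. Move on when LC-MS shows the full 34 Da loss. A lingering alkylated intermediate needs more time or warmth, while capped cysteine needs better reduction.

5. Remove reagent promptly on a desalting column sized beforehand for the volume. Add thiol at the original concentration, checking the pH, and stop once conversion is complete.

6. Concentrate and polish by SEC, then check mass, free thiol, melting temperature, affinity and activity before pooling batches. SEC won't remove unreacted dehydroalanine protein, and mass won't reveal a changed epimer ratio.

If the pilot precipitates, halve the protein concentration and reduce the cosolvent, or run parallel reactions at the largest size that worked. Test your final concentration on a small aliquot first, and keep some parent nanobody as the stability comparator.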